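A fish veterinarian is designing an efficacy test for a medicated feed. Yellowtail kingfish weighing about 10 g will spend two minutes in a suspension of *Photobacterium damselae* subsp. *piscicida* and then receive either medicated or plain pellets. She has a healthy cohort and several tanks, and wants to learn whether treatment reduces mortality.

**Will a stronger bath ensure enough control deaths?**

It probably will not. Intact kingfish show low, inconsistent mortality even at 10⁷ CFU/mL, apparently because skin blocks entry.

**What makes mortality respond to dose?**

With ethical approval, she should anesthetize each fish and cut its tail 1–2 mm before immersion. Evidence is slight, so she should pilot 10⁴–10⁷ CFU/mL with and without cuts, targeting 60–80% mortality.

**Can marked groups share tanks?**

They usually can, because uninjured companions seldom become infected. Here, different feeds after exposure require separate, replicated tanks.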